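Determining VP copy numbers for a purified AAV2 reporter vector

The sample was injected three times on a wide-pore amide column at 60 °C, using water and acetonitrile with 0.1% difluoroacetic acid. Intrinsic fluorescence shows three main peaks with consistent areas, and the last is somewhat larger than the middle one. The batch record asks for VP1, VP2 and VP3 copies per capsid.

Rerun at 25 °C before filling in the record. Heat weakens retention in amide-HILIC and crowds VP1 into VP2, so integration assigns some VP1 signal to its later neighbor. At 60 °C, this can roughly halve VP1:VP2 and make VP2 look more abundant. Three visible peaks and consistent areas do not exclude the error.

On a 2.1 × 150 mm column, load at 85% acetonitrile, then try 64.5% to 58.5% over 21 minutes at 0.1 mL/min. Allow for later elution. The order is VP3, VP1, VP2. Integrate any small peak just after VP3 separately, since it is probably modified VP3.

Calculate copies as 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ), where A is area and W is tryptophan count. This corrects response approximately but cannot undo overlap.

Evidence for this setting is limited, so inject your sample at 45 °C too, and compare resolution, recovery and carryover at all three temperatures. If VP1 and VP2 trade area while their sum holds, suspect overlap. Cross-check by deconvoluted intact mass spectrometry. If the pair stays unresolved and unchecked, report their sum.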